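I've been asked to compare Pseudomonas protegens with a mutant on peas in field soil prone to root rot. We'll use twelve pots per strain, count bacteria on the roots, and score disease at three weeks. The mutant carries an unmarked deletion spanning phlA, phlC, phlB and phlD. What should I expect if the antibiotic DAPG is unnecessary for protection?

I'm disabling something and watching only the end result, which can stay steady when another process takes over. Aphids, for instance, can grow poorly on infected mutant plants with or without a particular viral gene, apparently poisoned in one case and put off feeding in the other.

Could anything take over here? A strain missing only PhlD can't make the precursor phloroglucinol, but might collect it from soil and finish making DAPG. That requires PhlA, PhlB and PhlC, and my strain has lost all three. Whatever precursor the soil offers, it has no means of converting it.

So if DAPG is unnecessary, I expect similar protection from both strains, unless protection relies on something else that phloroglucinol regulates, such as the antibiotic pyoluteorin. I'll run the pots as planned. If both colonise and protect equally well, I'll report that this bacterium's DAPG is dispensable under these conditions.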